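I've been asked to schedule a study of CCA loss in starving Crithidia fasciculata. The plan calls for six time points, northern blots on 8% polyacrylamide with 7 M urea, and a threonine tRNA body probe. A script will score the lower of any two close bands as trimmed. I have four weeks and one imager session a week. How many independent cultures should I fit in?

Before counting flasks, I notice that the script infers identity from running order. For molecules that are almost the same size and may stay partly folded, that order can go either way, because shape may count for more than the missing residues. If it is reversed here, every replicate will give me the intact fraction under the wrong name. Their agreement would only make me more confident in the mistake.

There is a real reason to check. In starved Trypanosoma brucei, on this same gel, CCA-less threonine tRNA sits above the intact form despite being three nucleotides shorter. Folding is only a suggested cause, so I can't assume that Crithidia does the same.

Week one therefore goes to identifying 3′ ends in fed, starved and refed samples. I'll deacylate them and ligate an adapter with a splint requiring full CCA, which should shift only intact tRNA. I'll send matching RNA for tail counts by sequencing. Three independent cultures can fill the remaining weeks, but the script gets its band labels only when ligation, sequencing and time course agree.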